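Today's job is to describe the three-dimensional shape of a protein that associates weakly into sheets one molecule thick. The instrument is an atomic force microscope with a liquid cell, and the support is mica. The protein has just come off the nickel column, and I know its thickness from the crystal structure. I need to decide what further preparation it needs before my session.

I should keep the histidine tag and linker, and image at about pH 6.5 with no magnesium. Mild acidity gives the tag positive charge, letting it moor the sheet to negative mica while leaving slack for bending. My habit is to cleave tags, but that could abolish adsorption. Restoring it with magnesium and much more protein might then give tidy, flat sheets whose curvature has been suppressed. This explanation rests on one protein family, so I will check whether my layer stands slightly taller than its structural thickness, as a tethered layer should.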